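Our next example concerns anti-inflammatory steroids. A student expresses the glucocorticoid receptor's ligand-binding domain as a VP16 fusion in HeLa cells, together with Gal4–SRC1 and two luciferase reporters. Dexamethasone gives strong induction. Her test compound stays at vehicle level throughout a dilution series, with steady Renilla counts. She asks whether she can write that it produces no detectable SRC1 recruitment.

Ordinarily we read a flat signal as no detectable recruitment, which can mislead when the receptor is missing its partner. FXR, for instance, can give false negatives without cotransfected RXR, despite Gal4 taking care of DNA binding. But look at her receptor. The glucocorticoid receptor does not rely on RXR, so she has no reason to add it. She should divide firefly by Renilla, normalize to vehicle and plot independent repeats beside dexamethasone. Her statement stands for this construct at the concentrations she tested.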